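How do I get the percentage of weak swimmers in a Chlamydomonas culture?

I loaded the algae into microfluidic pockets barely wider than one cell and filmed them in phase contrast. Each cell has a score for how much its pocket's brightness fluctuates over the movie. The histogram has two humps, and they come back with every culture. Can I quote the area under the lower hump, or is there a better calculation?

Score each alga in short windows, and count those that stay weak throughout. Confined bacteria can alternate between vigorous and sluggish motion. If your algae do too, the lower hump includes good swimmers filmed during a lull, and every culture will repeat that error. Whether this carries over to Chlamydomonas is uncertain, so check your traces.

Slide a window of about 5 seconds along each pocket's mean intensity and calculate M = SD(window)/SD(empty pocket). Pool the values with equal weight per cell. If there are two modes, fit two Gaussians and put the threshold where the weighted curves cross. Otherwise, report the distribution itself.

Now plot M against time for individual cells. If none changes level, your original scores are adequate. If they switch, calculate q, each cell's fraction of windows below threshold. Try q above 0.9 for persistently weak, below 0.1 for persistently vigorous, and switching in between. Vary these untested cutoffs.

Quote all three percentages with the movie length. If the weak percentage keeps dropping as you include more footage, it is an upper bound, and you should film longer.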